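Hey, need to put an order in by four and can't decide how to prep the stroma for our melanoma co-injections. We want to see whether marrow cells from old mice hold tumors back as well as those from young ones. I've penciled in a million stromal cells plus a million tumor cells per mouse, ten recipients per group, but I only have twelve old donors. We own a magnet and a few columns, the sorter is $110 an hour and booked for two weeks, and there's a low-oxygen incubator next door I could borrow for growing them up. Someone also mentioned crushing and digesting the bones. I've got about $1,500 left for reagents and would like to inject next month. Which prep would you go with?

I'd use fresh flushed marrow, CD45-depleted on your magnet, and cut the dose to 100,000 stromal cells per million tumor cells. Suppression by these cells can fade as you add more, so at one to one both ages might look inactive. You then need only a million cells per group, which twelve donors should cover without sorting or culture.

Results differ between labs, so check the dose first with young donors: tumor alone, 100,000, one million and, if yield allows, two million stromal cells, weighing tumors at two weeks.

1. Order CD45 beads, extra depletion columns and red cell lysis buffer. That should fit $1,500 if you can borrow flow antibodies, but check the bead prices first.
2. Flush cleaned femurs, tibias and hips. Make three or four separate donor pools per age, so one odd prep can't decide the result.
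3. Lyse, deplete and check by flow that under about 5% remain CD45-positive. The fraction is crude and can be largely erythroid, so compare Ter119 between ages too.
4. Inject both ages the same day at the best pilot dose, alongside tumor-only and equal-number CD45-positive controls.

If no dose works, including a lower one of 30,000, try expansion, which needs its own titration. Crush the bones gently, keeping the marrow, and digest in about 2 mg/mL collagenase II with DNase for 45 minutes at 37°C, shaking. Plate marrow, digest and chips in alpha-MEM with 15 to 20% MSC-qualified serum at 2 to 5% oxygen, which limits senescence. Change the medium at 72 hours, then twice weekly. Deplete CD45 and CD11b cells at the first or second passage, because macrophages persist and can affect tumor growth themselves. Inject both ages at the same passage, ideally two or three, allowing three to four weeks and 30% extra cells for losses.

If old cultures fall short, scale both cell types down in every group instead of passaging further. With B16, 200,000 to 500,000 tumor cells is plenty for reliable takes. The tradeoff is that culture selects for the fittest cells and may blunt an age difference, so I'd keep it, and freshly sorted stroma, as follow-ups.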